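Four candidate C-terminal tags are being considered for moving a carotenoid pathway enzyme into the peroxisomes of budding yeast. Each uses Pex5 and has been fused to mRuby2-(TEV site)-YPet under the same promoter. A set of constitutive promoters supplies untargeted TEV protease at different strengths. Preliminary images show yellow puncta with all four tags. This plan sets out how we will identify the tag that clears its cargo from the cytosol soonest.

The natural first move is to blot lysates and equate the cleaved fraction with k_cut/(k_cut + k_import). That works only if cutting ends at import. Because peroxisomes accept folded proteins and their binding partners, the protease probably enters with the reporter and finishes the job inside. Lanes can then look alike despite an order-of-magnitude difference in import before cleavage. The yellow puncta are no better a guide, as slow tags also accumulate eventually.

We will instead measure where mRuby2 resides. It remains cytosolic if severed before import and is peroxisomal otherwise, so later cutting cannot erase the record.

1. We will pair each reporter, at constant expression, with protease levels covering about two orders of magnitude and with an empty vector.
2. We will collect confocal images under identical growth conditions and settings. YPet must be punctate in all samples, and mRuby2 must be punctate with the empty vector.
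3. We will select a single protease level at which the strains show measurable mRuby2 in both puncta and cytosol.
4. We will segment peroxisomes on YPet and calculate B as mean peroxisomal mRuby2 divided by mean cytosolic mRuby2, correcting both for background.
5. We will convert B to the fraction imported ahead of cleavage using f = Bv/(Bv + 1 − v). Here v is the fraction of cell volume in peroxisomes, for which we adopt the literature estimate of 0.0085.
6. We will favour the highest f, treating close values cautiously because v varies and the organelles lie near the resolution limit.

Protease co-import has not been observed directly, so the ranking will face a protease-free test. Each tag will be placed on VioE, whose substrate crosses the peroxisomal membrane poorly, while VioA and VioB remain cytosolic. Lower prodeoxyviolacein relative to a matched pex5Δ strain, assessed at several expression levels, will indicate tighter sequestration. The chosen tag will then be confirmed on the carotenoid enzyme, whose own terminal residues may alter import.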